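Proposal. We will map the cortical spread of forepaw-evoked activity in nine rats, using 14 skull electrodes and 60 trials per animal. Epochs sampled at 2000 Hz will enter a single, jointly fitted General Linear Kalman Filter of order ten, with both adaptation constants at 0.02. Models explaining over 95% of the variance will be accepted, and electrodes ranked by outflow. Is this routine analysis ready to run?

Review. The plan judges a very flexible model by how closely it follows its own data. When many parameters can change rapidly, they absorb noise along with signal, so the residuals can be small while the parameters are wrong.

Your flexibility has two sources. Dense sampling requires many lags, each offering more room for false connections, and the joint update makes the coefficients move quickly. I would expect uninvolved electrodes to acquire outflow, perhaps enough to rival the forepaw area. A focal response could be reported as having no clear source and still pass your 95% criterion.

Please revise before running. Joint fitting at 2000 Hz with constants of 0.02 can lose the true driver, and adjusting the order alone is unlikely to recover it. Fit every epoch separately, starting with constants of 0.02–0.05, and average the resulting connectivity, accepting some delay in its peaks. Replace the variance criterion with a test of the network: bootstrap, across rats, the forepaw area's peak outflow minus that of its strongest rival, and require the 95% interval to lie above zero.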